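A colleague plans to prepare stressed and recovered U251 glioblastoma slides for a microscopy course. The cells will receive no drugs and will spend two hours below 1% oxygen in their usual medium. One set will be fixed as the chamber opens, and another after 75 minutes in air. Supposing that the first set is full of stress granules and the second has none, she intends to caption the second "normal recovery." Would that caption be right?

Yes, it would. An empty slide is misleading when it is taken to mean that cells cannot form granules, although the conditions could have hidden the response. U251 and U3024 cells form granules within one to two hours below 1% oxygen in pyruvate-free DMEM, whereas Neurobasal growth medium may block them. Few granules straight after hypoxia in a pyruvate-containing medium would therefore call for a repeat in pyruvate-free DMEM. A slide can also be empty because fixation was accidentally delayed.

Here, however, the first set would be full of granules. That shows that her medium permits assembly, whatever its ingredients. The wait before fixing the second set is deliberate, and drug-free U251 cells lose their granules completely within 15–30 minutes of reoxygenation, even in pyruvate-free DMEM. None should remain at 75 minutes, and changing the medium would add nothing to the interpretation.

She can prepare the slides as follows.

1. Seed coverslips in separate dishes for the stressed, recovered and normoxic sets, all in the usual medium.
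2. Remove half the medium from every dish, which limits dissolved oxygen in those entering the chamber.
3. Flush the chamber with nitrogen for ten minutes to get below 1% oxygen. Expose the stressed and recovered sets for two hours, flushing again halfway.
4. Have fixative ready beside the chamber, and fix the stressed set the moment it opens, along with a normoxic control. This timing matters most, because a delay would turn the stressed slide into another recovered one.
5. Return the recovery dishes to the ordinary incubator for 75 minutes, then fix them with their own control.
6. Stain for TIAR and G3BP2, and score the percentage of cells with cytoplasmic foci containing both.

She should keep her medium and use the caption as proposed.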